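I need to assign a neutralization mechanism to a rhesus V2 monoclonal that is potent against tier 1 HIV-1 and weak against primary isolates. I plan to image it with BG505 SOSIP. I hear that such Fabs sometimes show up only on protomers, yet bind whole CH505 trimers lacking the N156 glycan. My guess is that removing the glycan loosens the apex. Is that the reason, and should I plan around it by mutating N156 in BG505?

The effect is real, and you should plan for it, but your explanation has not been demonstrated. The CH505 background or its stabilization could account for the success just as well, so the mutation may not rescue BG505. In fact, BG505 N156D SOSIP hardly binds PGT145 and yields more non-native particles.

Find out whether N156 loss improves your antibody's neutralization, which would strengthen its resemblance to the known macaque lineages. Then make CH505.N156Q SOSIP carrying the chimeric gp41, E64K and A316W. Verify PGT145 binding, purify by PGT145 affinity and size exclusion, and see intact trimers by EM before any Fab goes in.

Image both this trimer and your unmodified BG505, each incubated for the same time with and without Fab. A Fab-dependent rise in protomers supports disruption of that particular Env. Decorated protomers alone do not, because the Fab may have caught ones that were already loose. An antibody could also split one Env and hold another intact.

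Put CH505.N156Q ahead of a new BG505 mutant, and assign the mechanism after those comparisons.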